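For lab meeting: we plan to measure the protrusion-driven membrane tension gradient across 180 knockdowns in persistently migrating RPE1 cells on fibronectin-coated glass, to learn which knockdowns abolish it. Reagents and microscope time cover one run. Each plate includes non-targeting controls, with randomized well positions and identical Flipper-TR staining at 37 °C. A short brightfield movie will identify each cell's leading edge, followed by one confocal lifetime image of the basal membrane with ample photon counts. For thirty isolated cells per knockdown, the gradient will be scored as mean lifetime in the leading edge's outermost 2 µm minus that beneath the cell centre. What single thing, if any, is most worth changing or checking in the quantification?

We start with the probe. Flipper-TR lifetime reports how tightly the surrounding lipids flatten the molecule, which depends on lipid composition and order as well as tension. Our score is therefore a difference in packing between whatever membranes fall in two confocal volumes.

Ample photons make fitting noise a minor concern, while randomized wells, matched staining and controls on every plate cover position and batch effects. A knockdown that shifts lifetime uniformly should largely cancel in the subtraction. Anything that differs between edge and centre will remain.

So we draw the cell from the side. A lamellipodium is roughly 200 nm thick, well below the depth of the optical section, so at the edge we collect both the upper and basal membranes. At the centre we collect the basal membrane and any labelled vesicles just above it. The two regions also differ in their adhesion to fibronectin, and plausibly in lipid composition. A spread cell could thus show an edge-minus-centre difference without protruding at all.

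That matters in both directions. A knockdown that alters spreading, adhesion or trafficking could erase our score with the tension gradient intact, and one that abolishes the protrusion-driven gradient could leave most of the score standing. Non-targeting controls share the same geometry, and thirty cells only make the bias more precise. With one run, we cannot count on sorting this out in a repeat.

We need a reference that is also an edge but is not advancing, and the movie and lifetime image already contain one. Stationary edges will not match lamellipodia perfectly in thickness or adhesion, but they share the two-membrane geometry.

The main risk is that we would screen for an edge-versus-centre difference unrelated to protrusion, so we should change the score to protruding edge minus stationary edge, using equal 2 µm bands in the same cell. Before committing the run, we should confirm in a few control cells that this difference is measurable, because otherwise we have no demonstrated gradient to abolish.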